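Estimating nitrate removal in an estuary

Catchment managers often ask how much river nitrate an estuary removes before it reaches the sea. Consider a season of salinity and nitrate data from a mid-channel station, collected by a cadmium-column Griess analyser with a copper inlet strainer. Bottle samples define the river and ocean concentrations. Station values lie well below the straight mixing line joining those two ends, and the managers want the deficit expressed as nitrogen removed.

A deficit represents removal only if the station measures nitrate correctly. A copper inlet can lower readings by roughly 20–90%, enough to create an apparent sink where none exists. The favoured, though inferred, explanation is that estuarine thiols and chloride preserve leached Cu(I), which decomposes the assay's diazonium intermediate. Good calibration records offer no protection, since clean standards can respond normally even after contact with the strainer.

Validate the intake first. Collect fresh water across the station's salinity range and measure replicate portions through the strainer and through plastic alone, reproducing the deployed contact time. Express the bias as 100 × (strainer result/plastic result − 1), and compare it with replicate variability. Check the record against any bottles taken simultaneously away from the strainer.

If a loss appears, base the estimate on bottles or a new deployment with a polymer intake. Uniform rescaling fails because the bias varies with salinity, distorting the very curve being interpreted.

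With sound data, steady end concentrations and no other inputs, the local fractional deficit is 1 − (measured nitrate/mixing-line nitrate).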